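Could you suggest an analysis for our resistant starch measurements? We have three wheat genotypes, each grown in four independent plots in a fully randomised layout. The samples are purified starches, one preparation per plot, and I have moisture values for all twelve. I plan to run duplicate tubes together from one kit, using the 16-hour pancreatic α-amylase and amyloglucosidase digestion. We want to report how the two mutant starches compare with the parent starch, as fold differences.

The usual approach is to assay everything together, check the controls and compare means. Its weakness arises with wheat wholemeal, where changing the α-amylase lot can double readings without disturbing the controls. Because flours shift unequally, even their side-by-side ratios need confirming with another lot.

Your samples, however, are purified starches, and your claim concerns those starches. The effect appears to depend on the surrounding flour material, which you have removed. Purified starch has appeared unaffected, although the evidence is limited and the mechanism unproven. Go ahead with the ordinary design, without adding a second enzyme lot.

1. Confirm that all twelve starches were isolated and dried in the same way, and mix each well before weighing.
2. Run the duplicates in random order with reagent blanks, glucose standards and kit controls. Keep digestion time, temperature and shaking uniform, and record reagent lots as you normally would.
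3. Check that the controls fall within their stated ranges and that duplicates meet your usual precision limit. Repeat any failed measurements.
4. Convert each result to dry weight by dividing the as-received percentage by (1 − moisture fraction).
5. Average the two tubes for each plot. You have four biological replicates per genotype, since duplicate tubes are not independent samples.
6. Take natural logarithms of the plot values, fit a one-way analysis of variance and inspect the residuals. Compare each mutant with the parent using Dunnett's procedure.
7. Exponentiate each estimated difference and its confidence limits to obtain the fold difference and its interval. If the parent is too low to quantify reliably, report the mutant contents and that limit instead of an unstable ratio.

Present the individual plot values alongside the estimates, and label them as resistant starch per dry weight of purified starch.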